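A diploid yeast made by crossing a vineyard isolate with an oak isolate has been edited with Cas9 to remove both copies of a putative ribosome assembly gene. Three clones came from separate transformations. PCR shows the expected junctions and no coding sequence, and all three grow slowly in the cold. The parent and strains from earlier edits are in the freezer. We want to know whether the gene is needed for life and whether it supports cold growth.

Start from how a clone reaches the freezer: it must be edited, and it must survive. Editing can make a long stretch of one homolog replace the other, causing loss of heterozygosity (LOH). If the deletion is tolerated only when certain variants are homozygous, every survivor will carry that change. Separate transformations repeat the same filter, so three matching clones establish neither that the parent can spare the gene nor that its absence causes cold sensitivity. PCR cannot tell, because the junctions look the same either way. How often this happens is unknown, so we need a direct test.

1. The filter discards cells, so tally attempts and recovered clones. Scarcity is a warning, although plenty does not clear them.
2. LOH is a change from the starting state, so sequence the genomes of the immediate parent and all three nulls. To see what editing alone does, include single-allele deletions and other edits made the same way. This comparison matters most.
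3. A heterozygous site yields both alleles about equally. At each such parental site, plot alternate reads / total reads along the chromosomes. LOH moves runs from 0.5 to 0 or 1. Inspect the gene's flanks, where tracts can be under a kilobase.
4. Reads scale with DNA, so copy number = 2 × window depth / median nuclear depth, in roughly 500-base windows. Within a tract, two means copy-neutral LOH and one means loss. Three indicates a gain.
5. Compare boundaries and haplotypes. LOH equally frequent in controls implicates the procedure. LOH confined to nulls, especially with one shared haplotype, suggests selection, although three clones can match by chance.

It follows that nulls with parental heterozygosity and no other suspect changes show dispensability under these conditions. If all carry large LOH, they show viability only in that altered background, and the cold phenotype is confounded. Then test essentiality by shutting off a covering copy in a verified heterozygous strain and sequencing survivors. Test function by comparing each null with its own add-back, remembering that rescue applies only to that background.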